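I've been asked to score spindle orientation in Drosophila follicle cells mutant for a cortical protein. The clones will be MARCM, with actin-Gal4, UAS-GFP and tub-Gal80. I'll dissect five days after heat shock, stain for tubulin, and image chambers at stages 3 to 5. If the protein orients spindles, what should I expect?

Everything rests on one signal meaning one thing, and background counted as signal flattens differences. On native blots, a Sigma-1 receptor antibody shows an unexplained extra band that compresses drug effects if included. My version would be non-mutant cells glowing and contributing well-aligned spindles.

That requires GFP to escape repression while Gal80 is still present. With this driver it can do so from stage 6, probably because Gal4 gets too strong. My oldest chambers will be stage 5, within the window where ordinary MARCM scoring is appropriate.

I therefore expect more tilted spindles in green cells. I'll stage each chamber, count green cells as mutant, and compare their angles with those in control clones.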